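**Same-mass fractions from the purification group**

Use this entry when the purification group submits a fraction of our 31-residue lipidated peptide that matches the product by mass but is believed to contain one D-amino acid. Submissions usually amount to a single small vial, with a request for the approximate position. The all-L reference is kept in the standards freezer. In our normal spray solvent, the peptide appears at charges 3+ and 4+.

1. **Isolate 4+.** This choice matters most. Although 3+ has less mobile protons and may sequence perfectly, it can lose the positional information altogether.
2. **Apply higher-energy collisional dissociation at 20% normalised energy.** Contrast washes out near 40%.
3. **Acquire about twenty spectra per vial, including the reference, without changing settings.** Repeats measure the scatter.
4. **Match b and y ions within 10 ppm, list charges separately, and divide by total matched intensity.** This removes loading differences.
5. **Subtract reference from sample for each y²⁺ ion, then t-test.** Other ion series tell you much less.
6. **Take the biggest significant gain, y(n), and quote three residues including 30 − n and 31 − n.** The enhanced cleavage lies one or two bonds after the D-residue.
7. **Compare two independent reference runs.** Differences should be near zero, or drift could pass for a site.
8. **Record flat profiles as unresolved.** Sites outside roughly positions 11–21, or small amounts of epimer, may be missed.
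9. **Confirm with a synthetic epimer when possible.** The procedure is thinly validated, so for a new sequence, first compare charges using a known central epimer.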